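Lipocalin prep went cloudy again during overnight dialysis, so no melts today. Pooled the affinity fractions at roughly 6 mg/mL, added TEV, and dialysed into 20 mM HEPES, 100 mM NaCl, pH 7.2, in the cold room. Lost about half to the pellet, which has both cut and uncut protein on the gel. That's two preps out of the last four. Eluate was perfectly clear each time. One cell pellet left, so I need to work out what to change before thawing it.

My best bet is that 6 mg/mL is too concentrated for that buffer once the salt and imidazole fall. With both forms in the pellet, tag removal is unlikely to be the main cause.

1. Low salt, possibly near the pI, is the first thing to fix. Dilute to 1 to 2 mg/mL, keep 300 mM NaCl and 5 to 10% glycerol, and stay at least one pH unit from the pI of both forms.
2. Disulfide trouble comes next, as most lipocalins have them. DTT from the TEV stock can open them, while unpaired cysteines can crosslink. Run the pellet with and without reductant. If you see oligomers that disappear on reduction, try 3 mM reduced and 0.3 mM oxidised glutathione.
3. If this is a nickel column, leached metal can aggregate tagged protein as imidazole leaves. Add 1 mM EDTA after elution, and remove it before any reverse nickel step.

Before thawing, compare concentrations and TEV batches across the four preps. Then concentrate some surviving protein and test it overnight with TEV in the old buffer, higher salt, shifted pH and EDTA. Spin and compare soluble protein.

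For the last prep, dilute immediately and test a small aliquot overnight before committing the rest. If it still clouds, cleave in diluted elution buffer with the salt maintained, then go straight to gel filtration.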